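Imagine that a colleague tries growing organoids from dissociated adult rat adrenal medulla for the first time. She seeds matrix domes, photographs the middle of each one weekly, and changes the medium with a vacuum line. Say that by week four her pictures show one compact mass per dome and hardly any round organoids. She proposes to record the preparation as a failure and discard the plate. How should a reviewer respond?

A verdict of failure would treat pictures of the gel as a census of the well. Organoids can arise outside domes, as they do in first platings of adult human pheochromocytoma, and that is reason to look in these rat cultures. She should scan wall to wall at 4× now and weekly until passage, tallying inside organoids, outside organoids and compact masses separately. Meanwhile, she should pipette off medium gently and inspect it. If anything grows outside, she should harvest medium, floor rinse and dome, keeping both organoids and masses.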